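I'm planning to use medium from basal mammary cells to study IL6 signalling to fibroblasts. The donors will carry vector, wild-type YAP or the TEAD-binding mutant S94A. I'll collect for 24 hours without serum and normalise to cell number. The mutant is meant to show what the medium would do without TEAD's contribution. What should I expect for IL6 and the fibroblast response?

Best answer: Your comparison removes something in order to cancel just one of its uses. If it has a second use, that goes as well, and the first appears to matter more than it does. Spore researchers meet this when they chelate calcium to eliminate a germination signal. Trace calcium is probably also a cofactor, so the resulting block makes the signal look essential.

What you're removing is a YAP surface that supports association with serum response factor (SRF) as well as TEAD. Expect little IL6 induction with S94A, and a weaker fibroblast response to whatever extent IL6 drives it. You would then wrongly conclude that TEAD supplies the signal.

S94A doesn't represent life without TEAD. IL6 induction in these cells needs SRF, and TEAD depletion actually raises it, as it does mammosphere formation. Make your main donors wild-type YAP cells with control shRNA or shRNA against all expressed TEADs, each with a matching vector control. Validate the knockdown with CYR61 and ANKRD1, since CTGF also responds to SRF. Then measure IL6 in each medium, and compare the fibroblast response over vector between the two backgrounds.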